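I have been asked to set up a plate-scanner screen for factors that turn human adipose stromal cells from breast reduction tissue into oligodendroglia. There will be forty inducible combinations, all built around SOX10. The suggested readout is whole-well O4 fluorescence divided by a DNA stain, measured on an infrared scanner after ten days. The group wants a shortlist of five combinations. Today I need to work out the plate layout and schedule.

What would a bright well tell me? In adult rat adipose stromal cells, Sox10 is sufficient for O4 staining and proliferation, even though the cells stay flat, vacuolated and unbranched. If our human cells do the same, incomplete combinations will light up. Dividing by DNA corrects for cell number but says nothing about identity, and this scanner cannot show me branches.

With the rat cells, I would count small, branched cells positive for myelin-associated glycoprotein (MAG), waiting three to four weeks at minimum. I cannot assume that the marker or the schedule carries over, or even that the rat trio of Sox10, Olig2 and Zfp536 converts human cells. So I need a small plate before the large one.

First, I will set up replicate vector-only, SOX10-only and three-factor wells in a plate suitable for microscopy. The SOX10-only wells matter most, since that factor is in every candidate.

Second, I will borrow the rat medium as a starting point: Neurobasal plus B27, with 1 μg/ml doxycycline, 20 ng/ml each of EGF and bFGF, and 10 ng/ml each of PDGF-AA and d-biotin. I will maintain the plate for six weeks.

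Third, I will stain for MAG, O4 and nuclei, and count the branched, MAG-positive cells under the microscope.

If they are concentrated in the three-factor wells, I will rank all forty combinations by MAG and shape, with both controls on each plate and scanner O4 as supporting data. The top five will go into an axon ensheathment assay with doxycycline still present.

If they are not, I won't know whether the marker or the conversion failed, so all forty stay in. I will verify transduction, continue the cultures if every well is blank, and see whether MBP and MOG qPCR against SOX10 alone gives a useful ranking.

I am booking the microscope for week six and holding the full screen until then.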